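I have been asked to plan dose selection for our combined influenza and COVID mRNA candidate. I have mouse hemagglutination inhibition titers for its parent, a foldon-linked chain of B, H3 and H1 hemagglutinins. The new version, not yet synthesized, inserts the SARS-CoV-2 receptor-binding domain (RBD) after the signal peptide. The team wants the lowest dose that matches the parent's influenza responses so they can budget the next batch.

The weakest response will set the dose, so I need to fix the antigen order first. A domain ahead of B hemagglutinin can depress B titers, and sometimes those of neighboring H3, even with flanking foldons and long linkers. I could end up budgeting around an avoidable defect. I will keep the foldons and request signal peptide, B, H3, H1, then RBD. Support for this order is narrow, so I will compare all three influenza titers with the parent's before testing lower doses and estimating the batch size.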